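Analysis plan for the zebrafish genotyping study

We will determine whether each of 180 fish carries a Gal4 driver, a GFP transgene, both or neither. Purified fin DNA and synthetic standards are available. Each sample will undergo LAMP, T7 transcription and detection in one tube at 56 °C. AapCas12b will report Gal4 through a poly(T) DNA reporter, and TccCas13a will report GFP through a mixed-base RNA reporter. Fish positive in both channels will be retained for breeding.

Before genotyping, we will run the complete mixture with abundant Gal4 standard alone and compare RNA-channel fluorescence with a no-target reaction. Activated AapCas12b can cut mixed-base RNA, creating false double carriers that blanks cannot reveal. Findings vary between laboratories, so this check will decide our design.

If the channel stays at baseline, we will proceed. Otherwise, GFP detection will move to HheCas13a with poly(U), which AapCas12b spares, once primer and guide screening confirms a usable one-pot signal. We will then repeat the check, retaining TccCas13a only as an internal control.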